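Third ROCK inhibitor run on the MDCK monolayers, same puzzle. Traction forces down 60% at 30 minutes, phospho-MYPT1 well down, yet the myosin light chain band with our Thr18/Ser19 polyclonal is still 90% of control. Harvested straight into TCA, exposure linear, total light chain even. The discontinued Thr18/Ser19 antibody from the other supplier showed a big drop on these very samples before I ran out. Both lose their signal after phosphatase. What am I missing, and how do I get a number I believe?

Your current polyclonal probably also sees light chain phosphorylated on Ser19 alone, whereas the old antibody needed both phosphates. ROCK inhibition can preferentially deplete the diphosphorylated form while MLCK maintains Ser19 phosphorylation, so traction falls while your band, which pools both forms, barely moves. Phosphatase removes both phosphates and cannot distinguish those specificities.

For a number you can trust, run your existing samples on a Phos-tag gel and blot for total light chain. Start with 12% acrylamide, 50 µM Phos-tag and 100 µM manganese chloride. Wash out the TCA thoroughly with acetone, keep EDTA out of the samples, and soak the gel in transfer buffer with 10 mM EDTA, then without, before transfer. Report the unphosphorylated, mono and di bands as fractions of their sum across your three runs. Urea-glycerol gels are a good fallback if you have pellets that haven't seen SDS.

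I'd expect the di band to collapse while the mono band holds or grows. Probe a duplicate blot with your polyclonal, and strong staining of the mono band confirms the explanation. If it instead lights up something the total antibody misses, suspect a comigrating phosphoprotein or another light chain isoform.

If neither gel resolves the forms, digest your samples, spike in heavy isotope-labelled mono and di peptides, capture with your polyclonal, and quantify each form against its standard by mass spectrometry. Check that it captures the standards first, since trypsin cuts close to Thr18 and may destroy the epitope.

For routine blots, buy a diphospho-specific antibody and check that it sees only the di band, because a Thr18/Ser19 label doesn't guarantee that.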